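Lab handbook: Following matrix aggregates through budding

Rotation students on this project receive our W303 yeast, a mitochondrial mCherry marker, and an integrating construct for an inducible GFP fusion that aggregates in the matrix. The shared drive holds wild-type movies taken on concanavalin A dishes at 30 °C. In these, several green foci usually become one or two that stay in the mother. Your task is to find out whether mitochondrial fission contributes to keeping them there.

1. Base your conclusion on dnm1Δ fzo1Δ. Removing only DNM1 lets fusion weave the mitochondria into nets that gather aggregates, so mothers may retain them as well as wild type or better. Removing FZO1 too preserves tubules and lets a defect show. Correcting for inherited mitochondrial volume is no substitute, because foci are distributed unevenly.

2. Prepare three companion strains. Wild type sets the baseline, and dnm1Δ shows what nets do. The tubular dnm1Δ mgm1Δ strain probably has a broken-up matrix, so it probes clustering that persists through a connected one.

3. Knock out DNM1 first and preferably integrate the GFP construct last. Cells that lose fusion first fragment their mitochondria and lose mitochondrial DNA.

4. Image mCherry roughly every ten seconds. The comparison depends on the double mutants being tubular and free of fission.

5. Induce for about 90 minutes. You need several foci to watch clustering, and continuous expression leaves only one or two.

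6. Follow each cell for 90 minutes or more. Count foci and measure their mean distance from their centroid to quantify gathering. Note whether each lies in a net or tubule to expose shape effects.

7. Score buds as positive or negative in 150–300 cells per strain. Repeat the comparison at equal starting counts, since extra foci mean extra chances of transfer.

8. Work out t = x²/(2D), with x the spacing and D the diffusion coefficient relative to the mitochondrion. A time far longer than the observed clustering argues against diffusion alone.

9. Read clustering and inheritance together. Slower gathering and more positive buds in the double mutants implicate remodeling, with the strongest effect expected in dnm1Δ mgm1Δ. State that both lack fusion and that Mgm1 affects cristae. Measure effect sizes afresh, because the supporting evidence covers just one protein in one background.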